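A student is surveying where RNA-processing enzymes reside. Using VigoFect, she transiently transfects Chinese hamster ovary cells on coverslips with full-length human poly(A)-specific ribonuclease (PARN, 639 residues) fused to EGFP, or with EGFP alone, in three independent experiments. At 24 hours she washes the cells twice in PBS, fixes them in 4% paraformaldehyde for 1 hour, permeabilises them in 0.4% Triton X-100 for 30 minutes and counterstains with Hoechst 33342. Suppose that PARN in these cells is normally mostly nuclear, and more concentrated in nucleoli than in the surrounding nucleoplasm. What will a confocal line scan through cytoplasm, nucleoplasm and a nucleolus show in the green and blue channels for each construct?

Let's start with what each protein can do. EGFP is about 27 kDa, has no targeting signal and diffuses through nuclear pores. The fusion is about 100 kDa, so its distribution should depend mainly on PARN's own import signal and binding partners.

We should ask whether the tag or overexpression could distort that distribution. To erase nucleolar enrichment, EGFP would have to mask the targeting region, or excess protein would have to swamp nucleolar binding sites in most cells. But we have full-length PARN with all its signals, and short basic targeting sequences in flexible regions usually tolerate a neighbouring EGFP. Saturation may reduce the contrast in the brightest cells, but transient transfection gives us plenty of dim and moderate cells to scan.

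Could the long Triton step wash out free EGFP? After an hour in 4% paraformaldehyde, soluble protein is well crosslinked. We may lose some brightness, but are unlikely to lose the pattern.

Now we can draw the traces. Blue looks the same for both constructs: near background in the cytoplasm, high and uneven across the nucleoplasm, and dipping in the DNA-poor nucleolus, often with shoulders from the surrounding heterochromatin. For PARN-EGFP, green is low in the cytoplasm, steps up at the nuclear boundary and peaks in the nucleolus, just where blue dips. For EGFP alone, green is substantial in the cytoplasm, similar or somewhat higher in the nucleoplasm, and level or, more often, lower in the densely packed nucleolus. We therefore expect a green peak inside the blue trough only with the PARN fusion.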